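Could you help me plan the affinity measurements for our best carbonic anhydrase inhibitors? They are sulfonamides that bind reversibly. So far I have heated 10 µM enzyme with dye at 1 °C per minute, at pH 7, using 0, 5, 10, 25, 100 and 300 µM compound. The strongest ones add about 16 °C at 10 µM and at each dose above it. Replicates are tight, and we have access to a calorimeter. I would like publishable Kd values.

Base each estimate on the point where the enzyme first becomes saturated. Your shifts stop growing at 1:1, a behavior of some picomolar binders that may reflect slow dissociation. A standard fit expects further stabilization and interprets its absence as weaker binding, potentially by tenfold or more.

1. Locate that point precisely. Determine the active protein concentration, and space doses closely from 5 to 20 µM, retaining some high ones.

2. Sort the curves. Those that keep climbing can be fitted whole. Those that flatten far beyond one equivalent may be limited by solubility and should not be anchored, nor should any covalent compound.

3. For curves that flatten at one equivalent, force this model through the compound-free melting temperature, T₀, and the first saturated point. Show the other plateau points unfitted.

   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

   Ku(T) = exp(−ΔGu/RT)

   ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

   Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

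   Lt and Pt are total molar ligand and protein, temperatures are in kelvin, and Tr is your reporting temperature. Hold the unfolding parameters ΔHu and ΔCp and the binding enthalpy ΔHb constant.

4. Titrate again at pH 5 to loosen binding, and analyze with unfolding parameters determined there.

5. Remove the protonation effects from both answers:

   Kd,int = Kd,obs / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

   Use the inhibitor's pKa for pKs and that of zinc-bound water for pKz. The two intrinsic constants should match within the assay's roughly twofold uncertainty. Label any that do not as unconfirmed.

6. Use your calorimeter where affinity drops to nanomolar, for example at pH 10. A pH 7 isotherm will be too abrupt to define Kd.

In the paper, describe anchoring as an empirical remedy with limited validation and an untested kinetic explanation. Matching values across pH demonstrate consistency, so the independent calorimetry is worth including.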